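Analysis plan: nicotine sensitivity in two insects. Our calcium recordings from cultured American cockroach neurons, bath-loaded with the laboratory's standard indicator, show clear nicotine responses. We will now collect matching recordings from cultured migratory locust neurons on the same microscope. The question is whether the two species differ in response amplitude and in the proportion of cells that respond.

We will first validate one indicator in both insects. Cultured locust neurons quickly sequester and eject several common AM ester dyes, so copying the cockroach protocol could create a false species difference. We will begin with Cal-520 AM, loading locust cells at 8 µM for 90 minutes at 30 °C. Because loss rates are not established, separate dishes of each species will receive 5 µM calcimycin, a receptor-independent ionophore, early or late. Nicotine responses will be compared only once both species show diffuse fluorescence and strong ionophore responses at both times.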